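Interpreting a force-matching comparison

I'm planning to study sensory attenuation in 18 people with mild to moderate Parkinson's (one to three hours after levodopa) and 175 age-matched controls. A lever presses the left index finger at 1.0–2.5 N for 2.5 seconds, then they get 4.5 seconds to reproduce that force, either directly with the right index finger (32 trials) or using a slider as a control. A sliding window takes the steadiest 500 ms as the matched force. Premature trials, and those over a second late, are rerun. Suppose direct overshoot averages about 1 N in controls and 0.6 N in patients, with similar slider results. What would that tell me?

Direct overshoot arises because self-generated touch feels weaker than the same force applied externally. The slider shares the demands of sensing and remembering the target, so similar slider results make a general perceptual or memory deficit an unlikely explanation for the 0.4 N gap.

One alternative is that patients press too slowly or weakly to reach their intended force. However, the required forces are only about 2 to 3.5 N, far below finger strength, and a response begun within a second leaves at least 3.5 seconds for adjustment. Medicated people with mild to moderate disease should manage this comfortably. They also press until the sensation matches, which lets them correct an initially small movement. Slowness would matter only if many traces were still rising appreciably at the deadline.

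Another possibility is that the steadiest window lands on the flat stretch before pressing begins, which could be longer in patients. Each such trial would lose about 2.75 N on average, so roughly one extra trial in seven would be needed to create the gap. Rerunning late responses limits the opportunity, and the same fault should also depress the patients' slider scores. It is therefore unlikely to explain this pattern, and it is easily excluded by restricting the search to the period after force onset.

Provided the group-by-condition difference is estimated with reasonable precision, the likeliest reading is that these patients attenuate self-generated touch less than controls, while still attenuating it. If slider errors are near zero, the reduction is about 40%. That is consistent with weaker sensorimotor prediction, or less reliance on it, alongside preserved matching of external force. The conclusion applies to patients on medication, and separating the effects of disease and levodopa would require testing both on and off treatment.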